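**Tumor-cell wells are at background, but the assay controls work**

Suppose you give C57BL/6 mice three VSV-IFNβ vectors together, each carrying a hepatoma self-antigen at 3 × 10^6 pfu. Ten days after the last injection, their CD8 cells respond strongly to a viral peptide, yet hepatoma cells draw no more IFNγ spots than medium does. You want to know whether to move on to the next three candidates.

**Possible cause:** The harvest may be too early. Reactivity to a tumor self-antigen can take weeks to build, and a third of the full dose can leave it under the detection limit on day 10. Lcn2 is the known example in this system. Strong viral wells confirm dosing, but they do not tell you that the anti-tumor response has had enough time.

**Remedy:** Repeat with a cohort assigned in advance to about day 30 after the last injection. Include mice given an irrelevant-antigen vector at the same total dose. In tumor-bearing animals, treat early enough for controls to last, and note losses, because survivors alone can give inflated counts.

Run purified CD8 cells against hepatoma cells for 48 hours, with candidate peptides and an unrelated tumor line to check specificity. Subtract medium-only spots, convert to spots per million CD8 cells, and keep whatever exceeds the same-day vector controls.

**Decision:** Leave all three antigens on the list for now. Remove one only after a negative late harvest and a negative individual retest at 10^7 pfu.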